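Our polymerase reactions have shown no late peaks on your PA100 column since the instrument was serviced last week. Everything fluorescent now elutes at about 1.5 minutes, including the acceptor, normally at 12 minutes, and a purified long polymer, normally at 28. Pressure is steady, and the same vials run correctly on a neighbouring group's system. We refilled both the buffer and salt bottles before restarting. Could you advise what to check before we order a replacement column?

The likeliest cause is too much salt at the start of the run, either from swapped lines or from salt solution in the buffer bottle. An acceptor and a long polymer eluting together at 1.5 minutes means essentially nothing is being retained. Column wear is usually gradual, so I would hold off ordering.

First, trace each line from its bottle to the pump and check it against the channels in the method. Measure the conductivity of both bottles and of the column outflow under starting conditions. The outflow should match your low-salt buffer. Without a meter, simply remake both eluents or borrow your neighbours' working ones. Purge every channel, including the degasser, equilibrate for at least 30 minutes at your usual flow, and inject the acceptor. It should return to about 12 minutes.

If the bottles are right but the outflow is salty, check whether the service changed the method's starting composition, channel assignments or equilibration step. If those are correct, a leaking proportioning valve may be letting salt through. Put both lines in low-salt buffer, purge, equilibrate and inject again. If the early peak now disappears or moves later, ask the engineer to test the valve.

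The other real possibility is that the column is being bypassed, or a switching valve is selecting a different one. Follow the tubing from injector to detector, and compare the pressure with your records from before the service, since steady pressure can still be much too low. A bypass would usually also bring the peak well ahead of the column's normal void time.

If all of that checks out, run your column on the neighbouring system with their eluents. Normal retention there puts the fault in your instrument. If it fails there too, clean it according to the manufacturer's manual, and ask what was pumped through it during servicing. I would only replace it if retention is still missing after cleaning and full re-equilibration.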